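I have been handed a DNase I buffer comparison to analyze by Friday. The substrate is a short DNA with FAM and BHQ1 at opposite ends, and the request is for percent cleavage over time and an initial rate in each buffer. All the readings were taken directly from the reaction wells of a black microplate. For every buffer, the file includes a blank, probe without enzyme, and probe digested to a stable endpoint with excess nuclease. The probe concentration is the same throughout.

What I need first is the brightness of intact and cut probe under the conditions in which the samples were read.

This dye pair would make me pause if I were quantifying bands from a denaturing polyacrylamide gel. BHQ1 can stop quenching efficiently during such a run, probably through a chemical change, and uncut probe may then look more than half as bright as its product. Applying a solution quenching ratio to those bands would understate digestion.

These numbers came straight from wells, though. Nothing went through electrophoresis, and the standards share their buffer and instrument with the samples. I can use the normal solution calibration.

1. I will verify that the gain was the same for samples and standards, and that the brightest wells fall within the detector's linear range.
2. I will subtract the matching buffer blank from every reading.
3. For each buffer, I will call the no-enzyme signal F0 and the completely digested signal F100. Keeping the buffers separate matters because FAM fluorescence depends on conditions such as pH.
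4. I will convert each reading F to a cleaved fraction with (F − F0)/(F100 − F0), multiplying by 100 for the percentage. If the standards drift, I will use their values at the corresponding time.
5. I will fit a line to the early part of each fraction curve and multiply its slope by the probe concentration to get the initial rate.
6. I will look for a rising no-enzyme signal, which could indicate contamination, and for fractions well above one, which would make me question the endpoint standard or the pipetting.

Then I can send the curves and rates. The standards already on the plate supply all the calibration this job requires.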